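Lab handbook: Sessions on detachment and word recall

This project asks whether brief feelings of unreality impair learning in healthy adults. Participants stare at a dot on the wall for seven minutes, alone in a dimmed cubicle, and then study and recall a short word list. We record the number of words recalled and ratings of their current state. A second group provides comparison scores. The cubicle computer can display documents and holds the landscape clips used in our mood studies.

1. Assign the comparison group to read a neutral factual article, such as a history of mosaics, for seven minutes in the same cubicle and light. Say, "Please read this article until I ask you to stop." This choice matters most. Passively watching landscapes alone in dim light can itself raise depersonalization/derealization (DPDR) at average and high trait dissociation, which could conceal a memory effect. Use the clips only as an extra arm.

2. Schedule the trait dissociation questionnaire for a separate day, because an induced state could alter how people describe their usual experience.

3. Obtain separate DPDR and absorption ratings at baseline, after the seven minutes, and after recall. Reading can be absorbing without causing much detachment, and a combined score would blur that distinction.

4. Present the words at once and keep testing brief. The state sometimes wears off in roughly ten minutes.

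5. Record predictions beforehand, so that absorption among readers is not mistaken for failure. Average and high dissociators should become more absorbed in all arms, with DPDR rising mainly in the inducing arms. Low dissociators may show no DPDR change.

6. Model each state score as condition × time × trait, with a participant random intercept, because the ratings are repeated and susceptibility varies. Contrast reading with all inducing arms, and then clips with dot staring if both were run.

7. Inspect the reading group's change at the trait mean and one standard deviation on either side. If their DPDR increases, equal recall cannot establish that dissociation spares memory. Evidence for reading is sparse and comes from mirror-gazing work with students, so our procedure needs its own check.

8. If the session also assesses agency, include both an implicit task and a questionnaire. They can disagree, since high dissociators may report diminished agency even in the reading arm.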